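When fly embryos injected with a Wnt signalling gene die before adulthood, a hasty reader blames the injection. After all, the gene's activator is missing, so it must be silent. But harmless constructs yield survivors. The promoter probably allows a little expression, enough for such a powerful signal to kill.

Haste also misleads with the fly receptor Draper. An old deletion barely disturbs the pruning of neurons, so the receptor looks dispensable. That mutant retains some protein, however, and a complete knockout reliably disturbs pruning. Both mistakes come from accepting a zero that nobody has quantified.

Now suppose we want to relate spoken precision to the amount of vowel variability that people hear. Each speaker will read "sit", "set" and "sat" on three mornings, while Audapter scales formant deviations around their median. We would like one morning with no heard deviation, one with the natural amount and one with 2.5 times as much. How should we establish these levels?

It is tempting to type 0, 1 and 2.5, but the first would be another unquantified zero. The setting is our silent promoter or old deletion, and deviation in the headphones is the leftover product. Our lowest level would be higher than we thought, and hearing would seem to matter less than it does. Geneticists can delete the whole gene, whereas we may simply be unable to reach zero.

Audapter magnifies accurately, yet at gain 0 it can leave about half the measured deviation, probably because processing errors are large beside natural fluctuations. So pilot all three settings, beginning with 0, and record what enters the microphone and leaves the headphones. Track both offline, convert mid-vowel formants to cents from the baseline median, and divide mean heard distance by mean produced distance. Choose gains from those ratios, plot behaviour against them, and label the lowest level with the fraction actually delivered.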